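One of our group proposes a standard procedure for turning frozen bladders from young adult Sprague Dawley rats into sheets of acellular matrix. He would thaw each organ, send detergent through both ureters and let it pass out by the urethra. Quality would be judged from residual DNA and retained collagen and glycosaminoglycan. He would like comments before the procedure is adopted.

The procedure needs one main change, which is to trim away the apex before perfusion. As written, it lets the bladder fill, leaving twice to three times the DNA per wet weight and markedly less collagen and glycosaminoglycan. With the apex gone, both matrix components remain near their native levels. He should then pump at 3 ml/min, allowing 6 hours for 1% Triton X-100, 1 hour for deionized water and 2 hours for 1% SDS, and finish with a thorough wash.

Why does the filled organ fare worse? Nobody knows for certain. Pressure might damage the collagen, while slowly clearing detergent lets nuclear material settle back on the matrix. Or the cut might give detergent a direct route into the wall, in which case simply draining an intact bladder might be less effective. Filled walls do look thinner in sections, but that could reflect either stretching or loss.

He doesn't have to resolve this, because cutting works under either explanation. As the product is a sheet, he should write apex removal into the procedure.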